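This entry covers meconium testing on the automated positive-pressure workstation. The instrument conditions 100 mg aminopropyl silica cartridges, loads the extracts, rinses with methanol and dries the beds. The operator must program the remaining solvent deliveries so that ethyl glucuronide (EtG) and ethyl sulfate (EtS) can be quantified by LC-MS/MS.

1. Collect EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Never substitute methanol, which also releases EtG and interferences.
2. Only afterwards, deliver 1 mL of 1% methanolic formic acid to waste. This removes interferences while EtG holds.
3. Rinse with 1 mL methanol and dry to clear the bed.
4. Collect EtG with 1 mL of 3% methanolic formic acid, which is strong enough to release it.
5. Evaporate the eluates separately to avoid ammonium formate.

When commissioning the program, assay all fractions from spiked meconium, because retention may vary.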